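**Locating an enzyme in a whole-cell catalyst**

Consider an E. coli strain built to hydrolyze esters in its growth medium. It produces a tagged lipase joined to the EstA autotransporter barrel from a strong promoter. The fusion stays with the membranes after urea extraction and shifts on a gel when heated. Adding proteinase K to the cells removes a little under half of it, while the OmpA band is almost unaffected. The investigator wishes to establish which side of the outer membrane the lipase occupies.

The only evidence that the protease stayed outside is OmpA, an anchored membrane protein. Overproducing a bulky fusion can breach the envelope, and OmpA may largely escape digestion even as soluble periplasmic proteins are nearly halved. An inward-facing lipase could give exactly this pattern. Urea resistance and the heat shift do not resolve the question, since they show only that the barrel is inserted and folded.

The proper reference is a soluble periplasmic protein, usually SurA, from the same induced cells. Two ratios are determined in replicate:

F = fusion after digestion ÷ fusion after mock treatment

S = SurA after digestion ÷ SurA after mock treatment

When F approximates S, internal digestion is enough to account for the result. Only an F distinctly lower than S supports an outward-facing lipase. If much SurA is lost, the conclusion should remain qualitative, and digestion can be repeated on ice for 60 minutes.

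The assignment is then checked by immunofluorescence of unpermeabilized cells. Evidence on the extent of leakage covers few constructs, so S must be measured afresh for each one.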